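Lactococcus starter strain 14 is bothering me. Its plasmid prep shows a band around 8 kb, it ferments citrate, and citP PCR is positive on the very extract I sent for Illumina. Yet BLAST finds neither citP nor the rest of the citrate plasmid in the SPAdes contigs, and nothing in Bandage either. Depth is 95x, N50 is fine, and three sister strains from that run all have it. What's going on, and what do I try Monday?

My best bet is that the plasmid is in your reads and SPAdes lost it. A whole plasmid can vanish even when depth is good and related strains assemble well, possibly because graph cleaning discards sequence at unusual depth. Bandage isn't an independent check, since the contigs come from that same cleaned graph.

On Monday, map strain 14's trimmed reads to a sister's assembly, including the citrate plasmid, with bwa mem and run samtools coverage. Look at citP itself, since shared insertion sequences and replication genes can attract misleading hits.

If nearly the whole plasmid is covered, at a depth relative to the chromosome like the sisters' or higher, it's there. To recover the sequence, run plasmidSPAdes on the reads. You can also subsample to 5, 10 and 25 percent with seqtk, using the same seed for both read files, and reassemble, or assemble just the mapped pairs at about 100x in Unicycler.

If there are essentially no citP reads, suspect a tube or index mix-up. Check the assembly for a known strain 14 marker, and whether it is unexpectedly identical to another sample. Library bias is less likely, given the sisters.

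If the identity is right but coverage is only a trace, most cells in the extracted culture probably lost the plasmid, leaving enough for a positive PCR. Confirm by running citP PCR on tenfold dilutions alongside a sister's extract, then pick a blue colony from Kempler and McKay agar and extract again.

Should it still elude you, send the plasmid prep for nanopore sequencing, mentioning that it may contain several plasmids.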